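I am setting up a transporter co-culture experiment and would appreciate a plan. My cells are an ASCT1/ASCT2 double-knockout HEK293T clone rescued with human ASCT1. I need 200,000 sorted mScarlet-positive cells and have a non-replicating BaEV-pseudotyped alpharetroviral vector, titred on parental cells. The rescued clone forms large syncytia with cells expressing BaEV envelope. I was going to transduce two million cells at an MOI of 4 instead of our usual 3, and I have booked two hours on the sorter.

The usual approach treats the two receptors as interchangeable and adds a margin, but your titre mostly measures entry through ASCT2. With human ASCT1 alone, expect well under 1% positives and an effective titre a thousandfold or more below nominal. Your syncytia offer no reassurance, because ASCT1 supports fusion far better than vector entry. Spinoculation gains only severalfold.

1. Decide whether you need BaEV at all. If mScarlet is just a label, use VSV-G, or a tracking dye for a short co-culture. This choice matters more than any dose adjustment.

2. If BaEV is essential, pilot MOIs of 1, 3 and 10 on this exact clone, the parental line and the unrescued knockout. The thousandfold estimate comes from very few clones, and efficiency varies between them.

3. Treat all samples identically. Knockout background can be around 0.01%, or 0.1% with spinoculation, which could rival your signal. Acquire enough events to count about 100 positives, meaning 100,000 events at 0.1%.

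4. Subtract the knockout background to obtain the positive fraction f. Calculate relative efficiency as r = −ln(1 − f)/MOI. Predict other doses with f = 1 − exp(−r × MOI), staying within the range you tested.

5. Calculate the number of cells to sort as the required yield divided by (f × recovery). If f were 0.001 and recovery 50%, your 200,000 cells would require sorting 400 million. At 10,000 events per second, that takes about eleven hours.

6. Compare that requirement with your booking and vector supply. If it exceeds either, change the labelling method, or collect a few thousand positives and expand them.

7. After expansion, recheck ASCT1 expression and confirm that ASCT2 is still absent. The rare cells that admitted vector may not represent the clone you meant to study.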